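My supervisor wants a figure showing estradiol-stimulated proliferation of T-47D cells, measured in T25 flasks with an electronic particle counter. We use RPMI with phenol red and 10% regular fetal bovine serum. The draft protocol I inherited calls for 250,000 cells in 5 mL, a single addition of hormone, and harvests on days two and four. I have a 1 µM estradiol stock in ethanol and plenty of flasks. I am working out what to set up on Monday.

Medium that breast cancer cells have been living in suppresses their growth response to estradiol, probably through secreted factors that nobody has identified. That should apply in a flask as much as in a well. The draft could give me overlapping counts, which I might wrongly blame on background estrogen. Yet 10% serum supplies only about 7 pM estradiol, and phenol red does little. Repeated dosing, a higher dose or added volume would leave the old medium there, so my plan centers on removing it.

1. I will seed 50,000 cells in 5 mL, which is 10,000 cells/mL, and allow overnight attachment.
2. Each day I will prepare 1 nM estradiol by adding 5 µL of stock per 5 mL of fresh, warm medium. Controls will get equal ethanol.
3. Working one flask at a time, I will aspirate essentially all the seeding medium and immediately add 5 mL of treatment medium along the wall.
4. I will repeat the full exchange every 24 hours until harvest, including in vehicle flasks.
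5. I will count on days two and four and calculate (treated − blank)/(vehicle − blank), using cell-free diluent as the blank and each condition's own vehicle.

The supporting evidence comes from a single laboratory and mostly from three-day plate assays, so my first run will be a pilot. It will cover both 10,000 and 50,000 cells/mL, with and without replacement. I will keep whichever conditions sustain the response below confluence. Replacement tends to slow the controls, so I will inspect the monolayers to rule out aspiration losses.

To test for secreted inhibitors, I can add one-fifth volume of filtered three-day conditioned medium at each change, against fresh medium as the comparison.

I should not reuse this design automatically for fulvestrant, whose effect weakens with sparse seeding and replacement. Any work requiring estrogen deprivation will still need stripped serum.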